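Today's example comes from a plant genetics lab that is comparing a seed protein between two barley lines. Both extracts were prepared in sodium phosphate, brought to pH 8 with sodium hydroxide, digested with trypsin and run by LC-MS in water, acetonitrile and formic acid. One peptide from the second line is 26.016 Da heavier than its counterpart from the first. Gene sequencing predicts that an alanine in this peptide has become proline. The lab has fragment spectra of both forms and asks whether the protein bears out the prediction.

Start by locating the extra mass in the fragment spectra, because a precursor mass cannot tell you which residue changed. Line up the two sets of b and y ions. Fragments containing the predicted position should gain 26.016 Da, the difference between proline and alanine, and the rest should stay where they were.

Now, when would that number make us hesitate? It would if the peptides had met triethylamine. That base can carry acetaldehyde, even after distillation, and acetaldehyde condenses with N-termini to add exactly the same mass. We would then want a fresh preparation using base pretreated with a primary amine.

But look at what went into these tubes. The pH was set with sodium hydroxide, and neither the buffer nor the mobile phase contained a trialkylamine. That source of aldehyde is absent, so there is no reagent to pretreat and no extra control to run.

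We therefore add the variant to the database, search as usual and inspect the match. If the fragments bracket the predicted residue, we report the substitution as confirmed.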